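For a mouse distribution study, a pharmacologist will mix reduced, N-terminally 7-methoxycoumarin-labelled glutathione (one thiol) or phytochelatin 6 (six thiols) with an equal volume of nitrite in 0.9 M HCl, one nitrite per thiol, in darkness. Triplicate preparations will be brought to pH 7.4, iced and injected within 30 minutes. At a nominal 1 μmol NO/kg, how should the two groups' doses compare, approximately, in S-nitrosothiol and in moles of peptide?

Let's begin with the bookkeeping. Acidified nitrite converts one thiol into one S-nitrosothiol, so glutathione carries one NO and fully reacted phytochelatin 6 carries six. After mixing we have about 0.45 M HCl, where nitrosation of reduced thiols is fast and close to quantitative. Because nitrite is matched per thiol, both preparations have the same supply for each site.

We should ask whether the coumarin interferes, especially as there is one tag per thiol in glutathione and only one per six in the phytochelatin, so an effect wouldn't cancel. But the tag sits on the terminal amine and leaves the sulfurs free. Methoxycoumarin is a poor competitor for nitrosating species compared with a thiol, and it is unlikely to shield a flexible peptide from so small a reagent. It could absorb light and promote S–NO cleavage, but the preparation is made in darkness. To matter, it would have to divert a substantial share of the nitrite, and we have no good route to that.

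The other difference is that the phytochelatin holds its S-nitrosothiols close together, making intramolecular disulfide formation easier after neutralization, particularly with trace copper or leftover thiol. It may therefore decay faster than the glutathione derivative. Still, changing an approximate comparison would take a loss of tens of percent within half an hour on ice. We would expect a smaller loss if the solutions stay shaded. If we verify the content, a mercury-displacement Saville assay is suitable, since coumarin absorbance overlaps the S–NO band near 335 nm.

So we expect both groups to receive approximately the same S-nitrosothiol dose, close to 1 μmol/kg. That means about 1 μmol/kg of labelled glutathione and 0.17 μmol/kg of labelled phytochelatin 6. The phytochelatin group gets one sixth as much peptide and fluorophore, so we should express tissue fluorescence relative to each group's injected label.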